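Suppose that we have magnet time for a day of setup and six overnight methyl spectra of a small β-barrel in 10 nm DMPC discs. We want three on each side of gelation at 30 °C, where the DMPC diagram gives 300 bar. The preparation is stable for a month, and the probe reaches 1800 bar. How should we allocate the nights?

Sample ageing is the obvious concern, but a month's stability covers a week's work. The weaker point is that the timetable hangs on a figure obtained from a different material. Such figures silently import their source's behaviour. Expecting rodent-like drug clearance in zebrafish larvae, for instance, leads people to call seizures spontaneous while the injected convulsant is still in the head.

Here the import is the readiness of pure lipid to gel. Nights divided around 300 bar could all be spent on mostly fluid discs.

An embedded barrel adds about 600–650 bar, as though the sample were 10 °C warmer, so expect a midpoint near 900–950 bar. Provisionally book 1, 250, 500, 1400, 1600 and 1800 bar. Spend the setup day on proton spectra of loaded and empty discs every 100 bar, allowing 15 minutes per step. Then adjust the bookings to flank the acyl-chain inflection of the loaded sample.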